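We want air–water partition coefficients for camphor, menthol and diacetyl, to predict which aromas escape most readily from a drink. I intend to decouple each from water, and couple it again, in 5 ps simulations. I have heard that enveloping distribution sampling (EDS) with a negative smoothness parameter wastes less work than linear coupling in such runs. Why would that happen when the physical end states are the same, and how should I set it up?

The end states fix the free energy, but the work dissipated along the way depends on the path. In fast hydration switches, EDS almost always dissipates less, averaged over the two directions. Most of the saving arises in making the solute's cavity, which opens earlier and less abruptly.

The deeper cause is less settled. Negative smoothness draws the energy gap toward a chosen offset, and the probable explanation is feedback: repulsion grows when water lingers inside the solute. But EDS also alters the average pace of coupling, and that might explain much of the gain. Whether it would beat an optimized or staged schedule remains open. It beats linear coupling whichever explanation holds, and staying linear can cost around 2 kJ/mol, about a factor of two in your coefficients.

Begin by equilibrating each compound decoupled (A) and coupled (B). Use soft cores for both Lennard-Jones and electrostatic interactions, such as the AMBER18 form with α = 0.5 and β = 12 Å². In each state, measure the mean μ and standard deviation σ of U_B−U_A.

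Next, program a custom integrator with

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)],

E(λ) = (1−λ)μ_A + λμ_B,

s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B),

where −10 is a reasonable first choice. Launch switches both ways from equilibrium snapshots, accumulating work as λ and E move. Estimate the A-to-B free energy with Bennett's method and add back E(1), which had shifted state B. That gives ΔG_hyd, and the air-to-water concentration ratio is exp(ΔG_hyd/RT).

Expect bulky camphor and menthol to benefit more than small, polar diacetyl. Shortening the runs to 1–3 ps makes either method unreliable, while at 10 ps both agree with equilibrium calculations. At 5 ps, errors approach 4 kJ/mol for most solutes, so keep that duration and run all three compounds with EDS.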